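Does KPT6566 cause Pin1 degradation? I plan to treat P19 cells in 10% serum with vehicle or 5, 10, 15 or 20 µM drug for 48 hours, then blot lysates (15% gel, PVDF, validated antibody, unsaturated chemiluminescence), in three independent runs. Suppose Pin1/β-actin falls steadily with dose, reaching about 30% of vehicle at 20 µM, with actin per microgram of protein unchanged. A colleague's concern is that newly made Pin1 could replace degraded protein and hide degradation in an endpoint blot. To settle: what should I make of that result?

An endpoint blot reports the balance between synthesis and removal, so the colleague is right that new Pin1 could replace some of what is lost. The direction of that effect matters, though. Replacement pushes the treated signal back towards vehicle, making any loss look smaller. It could explain a flat blot, but it cannot produce a dose-dependent fall.

Here about 70% of Pin1 is missing at 20 µM despite whatever synthesis continued over 48 hours. If the cells were compensating by making more, the underlying removal would be greater than the blot suggests. Masking would have mattered for a negative result, and there is no need to repeat this experiment with translation blocked just to reveal an effect that is already visible.

The measurement itself is sound. Actin per microgram is unchanged, so the falling ratio comes from Pin1. The antibody is validated, the signal is unsaturated, and there are three independent runs. Plot each run normalised to its own vehicle, with the mean and spread at each dose.

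The blot measures abundance, so the wording should reflect that. A claim specifically about faster turnover, as opposed to reduced synthesis, would need a half-life measurement.

KPT6566 lowers Pin1 protein in P19 cells in a dose-dependent manner, to about 30% of vehicle at 20 µM after 48 hours. This is consistent with drug-induced degradation, and resynthesis does not undermine the result.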